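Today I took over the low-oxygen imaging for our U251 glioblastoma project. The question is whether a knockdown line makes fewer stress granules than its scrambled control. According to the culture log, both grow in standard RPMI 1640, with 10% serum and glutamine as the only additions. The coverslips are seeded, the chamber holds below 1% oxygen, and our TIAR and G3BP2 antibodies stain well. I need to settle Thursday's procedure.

Most people would put the plates straight into the chamber in their growth medium, and I see no reason to do otherwise.

That choice can fail when the medium contains sodium pyruvate, which can keep hypoxic cells from assembling granules. The support for this is limited, but with Neurobasal, DMEM/F12 or a pyruvate-containing DMEM, I would change to a pyruvate-free medium an hour ahead. Standard RPMI 1640 is made without pyruvate, and the log shows that nobody supplements it with any. The serum can stay, and so can the medium.

On Thursday I will draw off half the volume, flush for ten minutes with nitrogen containing 5% CO2, and expose the cells for two hours in total, reflushing at the midpoint. I will fix immediately so that the granules have no time to dissolve. For both lines and their normoxic partners, I will score double-positive cytoplasmic foci in at least 100 cells over about ten fields, in triplicate. Then I can compare the percentage of positive cells and the granules per positive cell.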